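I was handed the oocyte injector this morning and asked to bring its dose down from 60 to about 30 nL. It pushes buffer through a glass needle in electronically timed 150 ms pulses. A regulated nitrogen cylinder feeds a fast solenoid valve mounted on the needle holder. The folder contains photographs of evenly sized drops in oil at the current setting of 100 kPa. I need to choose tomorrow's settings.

I should simply lower the regulator to a little over 50 kPa and keep 150 ms. I would favor maximum pressure and very brief pulses if each shot started a pump motor, since a weak drive can be slow to overcome the meniscus. Our cylinder supplies pressure that is ready before the valve opens, so there is no spin-up to outrun. Volume should scale roughly with duration times the pressure above the capillary threshold. I will measure several drops, calculate V = πd³/6, and trim the regulator until their diameters are near 385 µm.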